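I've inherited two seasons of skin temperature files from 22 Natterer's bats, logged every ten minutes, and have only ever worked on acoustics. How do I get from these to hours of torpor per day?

You choose a skin temperature threshold, count the readings below it each day, and divide by six to get hours. Most of the work is in cleaning the traces first, which I'd do in R.

1. Gather the tag calibrations, attachment dates, sex and reproductive state, and any roost or air temperatures. Check whether the files hold degrees or pulse intervals, which need each tag's own curve, and whether clocks were on summer time.
2. Plot every bat against air temperature, with sunrise and sunset marked. Active bats usually read about 32 to 38°C, and torpor appears as a slide towards ambient followed by a steep rewarming.
3. Remove impossible values, isolated spikes and the first day after tagging. Cut the record where it starts following ambient permanently with no rewarming, which usually means a shed tag. Nightly gaps are generally foraging, and readings in flight can be misleadingly cool.
4. Set each bat's threshold 3°C below her typical active temperature, which allows for differences in tag attachment. If your plots show reliable warm plateaus before emergence, use the median of that last half hour across all evenings. At cool sites, skin can read cold for days and even at emergence, which lowers the threshold and hides torpor. In that case, use each bat's 80th percentile of all valid readings minus 3°C. This rule of thumb needs over a fifth of her readings to be warm, so check it on each plot. If the threshold still falls below about 30°C, treat her hours as a minimum.
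5. Count a bout when at least three consecutive readings fall below the threshold. Bridge single missing readings, but leave longer gaps as unknown.
6. Sum bout time from sunrise to sunset, keeping days with at least 90% coverage. If you want night torpor too, use sunrise to sunrise and treat foraging absences as active. Keep the hours recorded alongside each total.

If warm readings are too sparse, use a fixed cutoff such as 28 or 30°C. Either way, rerun with the threshold 2°C higher and lower to see whether your conclusions hold. Treat hot days cautiously, since a torpid bat in a warm roost may never cross the line.

Work through one bat by hand to check the script, and include bat as a random effect in later comparisons, because its days aren't independent.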